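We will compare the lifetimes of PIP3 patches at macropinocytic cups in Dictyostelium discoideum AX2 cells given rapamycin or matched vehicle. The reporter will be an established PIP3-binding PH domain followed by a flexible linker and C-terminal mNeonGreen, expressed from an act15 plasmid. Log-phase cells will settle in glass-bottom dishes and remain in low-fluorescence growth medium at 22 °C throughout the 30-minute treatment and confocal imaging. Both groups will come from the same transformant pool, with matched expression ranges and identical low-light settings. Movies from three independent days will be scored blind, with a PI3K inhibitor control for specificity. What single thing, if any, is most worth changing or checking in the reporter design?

I need this reporter to follow PIP3 at cups equally well in both groups. PH-domain probes work when they can reach the lipid headgroup, exchange quickly and leave enough lipid free for native effectors. Dictyostelium has unusual ether-linked inositol phospholipids, which gives me brief pause, but the headgroup is the same, and established PH probes routinely label its cups. A flexible linker and monomeric C-terminal tag give me little reason to expect obstruction or artificial avidity.

Does the expression system suit these cells? The act15 promoter is active during axenic growth, and the cells stay in growth medium, so I am not introducing a starvation response. The AT-rich genome makes codon usage a possible limit on brightness, but that would be obvious in the transformants and common to both groups. Maturation at 22 °C does not set patch timing either, because patches recruit protein that is already fluorescent. The tag faces the cytosol, so macropinosome acidification will not quench it.

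Overexpression could sequester PIP3 or shield it from phosphatases, and plasmid expression varies between cells. However, I am comparing matched expression ranges from one pool. Rapamycin might reduce translation, but thirty minutes should barely change the existing stock of a stable fusion, and the construct has no FKBP or FRB domain for the drug to act on.

Some PH domains also recognise PI(3,4)P2, which could extend the signal after closure, and a PI3K inhibitor would not distinguish the two lipids. Still, I am using a characterised probe and scoring patches at cups, so a later vesicle signal is not the measurement. Bleaching should be modest at identical low-light settings, particularly with exchange from the cytosol, and blind scoring across three days covers observer and day effects.

I see no appreciable design risk left for this comparison. I would keep the reporter unchanged and proceed.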